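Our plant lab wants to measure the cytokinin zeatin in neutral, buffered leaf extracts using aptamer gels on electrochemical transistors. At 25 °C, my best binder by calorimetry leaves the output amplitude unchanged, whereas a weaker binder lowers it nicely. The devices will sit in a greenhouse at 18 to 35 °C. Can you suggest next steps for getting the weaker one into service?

Retest both first. Temperature apparently changes how aptamers refold, so a signal can disappear or flip while binding continues. Refolding evidently alters capacitance, letting even uncharged targets register in dilute, salty gels.

Titrate triplicate gels and nonspecific DNA controls at 18, 21, 25, 30 and 35 °C. Subtract each temperature's stable blank, keep the sign, and assign polarity at each. Choose an aptamer that responds strongly in one direction throughout, or thermostat away from its null. The evidence so far concerns cortisol, so let these runs decide for zeatin.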